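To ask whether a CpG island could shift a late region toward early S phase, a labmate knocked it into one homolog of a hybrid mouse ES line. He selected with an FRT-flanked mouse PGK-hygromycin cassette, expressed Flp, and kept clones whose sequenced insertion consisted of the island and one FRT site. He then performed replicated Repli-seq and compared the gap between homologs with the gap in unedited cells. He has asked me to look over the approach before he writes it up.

His approach is sound. Mouse PGK causes trouble when it stays at the locus, where it can advance replication without any help from the test sequence. Had he kept the marker, I would have recommended human PGK on a short, terminated transcription unit. But Flp removed the whole cassette before any timing was measured, and the sequencing confirms it. He has also allowed for natural differences between the homologs. He needs no new construct and should write up the comparison as planned, judging the island's effect against the scatter between replicates.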